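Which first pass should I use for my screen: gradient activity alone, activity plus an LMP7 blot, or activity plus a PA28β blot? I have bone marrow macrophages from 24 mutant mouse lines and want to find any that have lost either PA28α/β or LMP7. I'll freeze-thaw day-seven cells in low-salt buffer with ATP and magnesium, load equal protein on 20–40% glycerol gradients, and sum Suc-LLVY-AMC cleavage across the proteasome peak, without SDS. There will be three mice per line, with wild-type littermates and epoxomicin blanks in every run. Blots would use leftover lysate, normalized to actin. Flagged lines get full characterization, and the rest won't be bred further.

ATP and magnesium keep 26S proteasomes assembled, which also preserves a large source of Suc-LLVY-AMC cleavage that needs no PA28. Low salt favors PA28 binding, and omitting SDS avoids artificially opening free 20S particles, so the lysate should retain some PA28-dependent activity. However, a long spin through glycerol dilutes the complexes and separates released PA28 from the core. Summing the peak then pools whatever stimulation survives with the 26S signal. A line lacking PA28 might show a decrease, but could also fall within the variation among three mice, and results differ between laboratories.

The substrate creates a separate problem for LMP7. It is also cleaved by constitutive β5, which takes the place of LMP7 when that subunit is absent. Total activity could therefore remain near normal after complete loss, though reports conflict on whether cleavage falls, holds or rises. Epoxomicin inhibits both subunits, so the blanks establish that cleavage is proteasomal without identifying which one is responsible. Littermates cannot resolve that ambiguity either.

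Adding only an LMP7 blot leaves PA28 detection dependent on an uncertain activity difference, while adding only a PA28β blot leaves LMP7 loss easily hidden. Because unflagged lines will be discontinued, either miss is effectively permanent. Both proteins should be detectable in macrophages without stimulation, and freeze-thaw releases these soluble proteins adequately. Actin recovery can vary with extraction, but is unlikely to disguise a missing band. PA28β also depends heavily on PA28α for stability, making it a reasonable reporter for loss of either partner. Blots could miss an inactive protein present at normal abundance, but the summed activity would not reliably catch that either.

Use both the LMP7 and PA28β blots on unfractionated lysate as the first pass, and save the gradients for full characterization. A second antibody costs far less than gradients on 72 mutant samples plus controls. Flag any line in which PA28β or mature LMP7 is consistently absent or clearly reduced relative to its littermates.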